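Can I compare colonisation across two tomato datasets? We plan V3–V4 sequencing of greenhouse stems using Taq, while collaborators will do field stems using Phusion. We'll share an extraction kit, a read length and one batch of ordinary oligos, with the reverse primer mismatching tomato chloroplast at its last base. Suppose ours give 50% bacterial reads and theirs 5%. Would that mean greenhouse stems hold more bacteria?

Best answer. Your percentages depend on how well a filter rejects host DNA, and only one group's reaction contains something that can dismantle the filter. Where rejection relies on a wrongly paired end, an enzyme that corrects such ends tends to let the rejected material through.

Taq leaves your primer's last base alone, while Phusion can proofread it away and amplify chloroplast. Field stems could therefore appear sparsely colonised even with identical bacterial loads. Treat that as a likely confounder, still to be tested: the evidence comes from other templates, and results are inconsistent, with one unexplained exception in grapevine galls.

A single terminal mismatch can cut chloroplast to almost nothing, but you both need to preserve it. Agree on one chemistry now, either non-proofreading Taq or Phusion with a phosphorothioate bond between the primer's last two bases. Exchange a few extracts, sequence them with standard and selective primers, and count bacteria, chloroplast and mitochondria separately. Use a separate quantitative assay for claims about load, and start the full survey only when chloroplast nearly disappears in both labs.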